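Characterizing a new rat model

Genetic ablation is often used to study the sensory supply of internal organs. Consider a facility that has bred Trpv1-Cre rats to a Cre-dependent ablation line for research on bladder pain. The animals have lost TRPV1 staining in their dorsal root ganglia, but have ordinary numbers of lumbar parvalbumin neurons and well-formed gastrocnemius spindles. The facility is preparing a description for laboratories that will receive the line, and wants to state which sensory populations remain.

A description reading "proprioceptors unaffected" would extend a finding about the leg to the entire body. Proprioceptors for back, abdominal and limb muscles are molecularly distinct before birth. In mice, some of those serving the back express Trpv1 as embryos, and Cre makes that episode permanent. Whether rats share this pattern must be tested, and adult TRPV1 staining cannot answer the question.

The weakness of a lumbar sample follows from a simple relation:

Overall fractional loss = subtype's share × fraction of that subtype killed.

Back-type cells form roughly a tenth of mouse L3-L4 proprioceptors and three fifths of mid-thoracic ones. Even their complete removal could be mistaken for ordinary variation in lumbar counts. Sampling must therefore follow muscle targets, with littermates as controls.

First, dissect T6-T9 and L3-L4 ganglia as separate sets. Count parvalbumin neurons per ganglion, preferably with Runx3 to distinguish them from cutaneous mechanoreceptors.

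Second, stain erector spinae alongside gastrocnemius for VGLUT1 and neurofilament. Count innervated spindles and tendon organs in equivalent regions. Give totals, because a spindle that failed to develop never enters a percentage.

Third, stain thoracic and lumbar cord for VGLUT1 and ChAT. Score boutons on motor neuron somata and proximal dendrites, distinguishing the median column, which serves the back, from the lateral column, which serves the limbs. Lumbar sections display both together.

Fourth, resolve doubtful counts by pairing parvalbumin with in situ hybridization for Tox (back), C1ql2 (abdomen), or Gabrg1 plus Efna5 (limb). These markers come from embryonic and newborn mice and need validation in normal adult rats.

Finally, breed the driver to a reporter. The labeled fraction of proprioceptors at each level estimates the loss to expect.

Fewer thoracic neurons, back muscle endings and median column boutons, with normal limb values, indicate selective loss. Until those tissues are examined, the description should claim preservation only for the hindlimb.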